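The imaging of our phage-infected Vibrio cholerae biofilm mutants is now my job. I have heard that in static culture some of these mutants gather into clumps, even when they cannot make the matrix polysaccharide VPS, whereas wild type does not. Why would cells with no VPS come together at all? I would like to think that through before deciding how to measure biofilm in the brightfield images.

The cause is not settled. Polymers released by lysis might push cells together, or freed DNA or protein adhesins might stick them to one another. What I can rely on is that the aggregates form with at least one lytic phage and do not need VPS. Norspermidine-signaling mutants form them despite keeping their matrix genes, and wild type does not, even though it lyses too.

That is enough to rule out treating every dark object as VPS-dependent biofilm. I will image ∆vpsL and wild type with phage for a full run, normalize local contrast, threshold, and examine the masks with and without an area cap. If the uncapped null scores next to nothing against wild type, I need no cap. If it scores appreciably, I will put the cutoff between its aggregates and wild-type biofilms and use it in every well. Should the sizes be inseparable, I will label matrix. A matrix-gene reporter can check the ranking through promoter activity.

I will start scoring mutants when the infected null is near zero and wild-type biofilm remains counted.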